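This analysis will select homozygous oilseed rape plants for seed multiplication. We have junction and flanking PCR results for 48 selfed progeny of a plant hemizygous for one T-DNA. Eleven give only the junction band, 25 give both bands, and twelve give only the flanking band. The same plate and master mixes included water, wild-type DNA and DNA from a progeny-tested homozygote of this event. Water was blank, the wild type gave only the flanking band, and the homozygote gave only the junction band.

A junction band forms when the insertion is present, and a flanking band forms when the primers find a template short enough to copy. In a polyploid, that template can be a homeolog once both target alleles are interrupted, even if wild-type DNA gives a clean read. Homozygotes then look hemizygous. Where that remains possible, the flanking product must be sequenced from the two-band plants, and on-target reads in a family lacking homozygotes cast suspicion on the insertion.

Here, the confirmed homozygote gave no flanking band under identical conditions. The primers therefore do not fall back on a homeolog, and we will score directly from the gel without extra sequencing.

1. We will record the eleven junction-only plants as homozygous, the 25 two-band plants as hemizygous, and the twelve flanking-only plants as null segregants.
2. We will report these counts beside the 12:24:12 expectation, which they closely fit.
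3. We will bag the homozygotes for selfed seed and keep several nulls for comparison.
4. We will include the same three controls on later plates.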